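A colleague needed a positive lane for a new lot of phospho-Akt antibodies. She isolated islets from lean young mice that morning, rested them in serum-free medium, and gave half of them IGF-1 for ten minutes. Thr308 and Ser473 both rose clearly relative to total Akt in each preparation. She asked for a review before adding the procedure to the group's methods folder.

The procedure is sound. Ligand alone can fail in shipped, cultured human islets, where chronic mTOR/S6K1 feedback may uncouple the receptor from Akt. Adding MSDC-0160 with IGF-1 for 90 minutes can help there, although reports are mixed and it needs checking in the islets at hand. Hers came straight from healthy mice that morning and respond at both sites, so there is no block to relieve. She should file the procedure as written, keep IGF-1 alone as the control, and continue running an unstimulated lane beside it.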